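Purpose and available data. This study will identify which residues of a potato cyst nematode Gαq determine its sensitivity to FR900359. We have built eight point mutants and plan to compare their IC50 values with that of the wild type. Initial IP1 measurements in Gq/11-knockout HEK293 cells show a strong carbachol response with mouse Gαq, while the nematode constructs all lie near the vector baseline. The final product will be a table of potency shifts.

No potency will be fitted until the wild type responds, since a flat trace says nothing about drug sensitivity. The mouse result validates only the assay.

We will supply the chaperone RIC-8A and M3 receptor together from the first run. Folding and receptor coupling may each be limiting, although this is unproven, and trying the remedies in turn could wrongly eliminate both. Each dish of 2.8 million cells will receive 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3, 2.4 µg empty vector and 24 µg polyethylenimine. Because the evidence is narrow and laboratories disagree, a pilot will compare no addition, each addition and both, all paired with controls lacking Gαq.

At 48 hours we will titrate carbachol to 100 µM. A construct qualifies if stimulated minus unstimulated IP1 increases with dose and exceeds its matched control across three transfections. Silent constructs will be examined for expression and localization and left unscored. Our curves will set the agonist dose for inhibition, and calcium mobilization will provide confirmation, with its potencies tabulated separately.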